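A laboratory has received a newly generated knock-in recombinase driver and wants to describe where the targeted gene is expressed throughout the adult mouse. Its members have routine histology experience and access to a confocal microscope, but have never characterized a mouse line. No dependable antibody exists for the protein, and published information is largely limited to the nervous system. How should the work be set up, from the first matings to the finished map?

Cross the driver to a sensitive reporter, survey the organs systematically, and verify the findings by in situ hybridization. Verification matters because the reporter permanently marks recombined cells and their descendants, so it can overstate adult expression, yet it can also miss expressing cells.

First confirm correct targeting and removal of any selection cassette. Set up three or four matings of heterozygous drivers to homozygous reporters, such as Ai14 for Cre or Ai65F for Flp, using drivers of both sexes. Maintain the driver stock separately, and suspect germline recombination if occasional offspring are uniformly red. An inducible driver also needs adult tamoxifen treatment and vehicle controls.

Pilot the procedure on one or two animals, then study at least three per sex at eight to twelve weeks, with reporter-only littermates to reveal leak and autofluorescence. Perfuse with 4% PFA, collect organs from a fixed checklist, and photograph their fluorescence intact if possible. Include easily forgotten tissues such as ganglia, fat, skin, marrow and endocrine glands. Postfix for four hours to overnight, cryoprotect in 30% sucrose, and cut at 14 to 20 µm, or 40 µm for brain. Swiss rolls suit the intestine, and bone needs EDTA decalcification. Freeze spare blocks as you go to avoid breeding again.

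Examine the nervous system first, using the published pattern as your positive control. Elsewhere, image native tdTomato with DAPI, matching settings to controls, and identify cells with established markers such as CD31, EpCAM and CD45. Image reporter-only controls for every organ, because leak can be tissue-specific. Ai65F, for example, can label vessels in the trachea, gut and bladder without Flp. Exclude labeling shared with controls from the map.

Next, run RNAscope or HCR for the native transcript on positive organs and several negative ones, including wild-type tissue in case the insertion alters expression. Reporter without transcript suggests past or very low expression, provided the labeling depends on the driver. The reverse suggests incomplete recombination, which can vary greatly between tissues, so missing label alone does not establish absent expression. Single-cell atlases and a recombinase-dependent AAV given to adults provide useful cross-checks.

Allow nine to twelve months. The finished map should give each tissue's labeled cell types, approximate fraction labeled, consistency across animals and RNA confirmation, with negative results included.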